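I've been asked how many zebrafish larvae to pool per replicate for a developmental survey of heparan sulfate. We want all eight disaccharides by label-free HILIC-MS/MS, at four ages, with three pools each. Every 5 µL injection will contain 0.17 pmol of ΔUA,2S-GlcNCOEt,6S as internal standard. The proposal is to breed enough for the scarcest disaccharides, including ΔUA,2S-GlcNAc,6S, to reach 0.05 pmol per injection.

That budget assumes one floor for everything, yet one target will be outnumbered by a near twin that I add myself. A constant addition brings a constant background, if it brings any, so the smaller the sample, the more of the signal is my own doing.

The twin here is the standard, one CH₂ from ΔUA,2S-GlcNAc,6S. Ages yielding the least material would look richest in that disaccharide, and I might call that developmental regulation. Extra replicates would only reproduce the bias.

So the spike may dictate pool size. Its background, possibly an impurity, can leave this analyte needing about ten times more material than the others, even the fragile trisulfated one. I'll provisionally budget for at least 0.25 pmol.

Before booking fish, I'll run replicate spike-only blanks at several concentrations and keep the lowest that gives precise areas. Then I'll calibrate, including several levels from 0.025 to 0.25 pmol. Ten times the standard deviation of the blanks' area ratio, divided by the slope, estimates the quantification limit. Once low standards confirm it, I'll size the pools to clear it.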